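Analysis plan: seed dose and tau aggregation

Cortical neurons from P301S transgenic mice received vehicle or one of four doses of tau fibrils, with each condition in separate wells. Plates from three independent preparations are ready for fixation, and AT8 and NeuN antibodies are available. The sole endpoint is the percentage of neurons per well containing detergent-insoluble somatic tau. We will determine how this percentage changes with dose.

The usual first choice is to extract soluble tau with detergent, stain with AT8 and count positive neurons, and we will do exactly that.

Extraction becomes a problem when negative neighbours serve as healthy controls for a functional measurement. It can remove diffuse and punctate seed-induced staining, leaving affected cells in the control group. Such a design would need an unextracted pilot and a functional comparison with unseeded P301S cultures. Our endpoint is insoluble aggregation itself, so removing soluble tau serves the measurement.

1. We will extract, fix and stain all wells identically, then image them at fixed settings.
2. Blind to dose, we will divide the number of inclusion-bearing neurons by the total neuron count and multiply by 100.
3. We will plot this percentage against dose, treating preparations as biological replicates.

Staining results are mixed across laboratories, so the analyst should check background in our vehicle wells and confirm that the trend survives different thresholds. Negative cells will be reported as lacking detectable insoluble somatic tau.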